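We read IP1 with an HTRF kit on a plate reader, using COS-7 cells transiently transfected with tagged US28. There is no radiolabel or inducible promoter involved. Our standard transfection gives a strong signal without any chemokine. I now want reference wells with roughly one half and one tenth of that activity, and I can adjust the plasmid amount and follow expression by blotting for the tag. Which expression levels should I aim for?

The obvious choice is half and a tenth of your current expression, but both sets of wells would probably be much too active. US28 behaves as though most of its protein is surplus at high expression. The likely reason is saturation of a step inside the cell, which changing the detector would not remove.

Start near one tenth of the protein for half the activity. A tenth of the activity may require a hundredth of the protein or less, possibly below what your blot can see. These estimates have limited support, and transient expression varies between cells, so calibrate as follows.

1. Dilute the plasmid across at least three orders of magnitude, keeping total DNA constant with empty vector. Check the proportion of expressing cells, since losing positive cells differs from lowering receptor per cell.
2. Measure protein and IP1 from the same transfections. Use multiple exposures and a lysate dilution series to quantify faint bands and define the detection limit.
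3. Convert HTRF ratios to IP1 concentrations with the standard curve, staying within its range. With no incorporated label to divide by, normalize to cell number.
4. Take background from wells given only empty vector. Wells with a trace of plasmid and no band may still signal.
5. Compute S = (diluted − background)/(standard transfection − background), and plot it against R, the measured protein relative to your standard transfection.
6. Fit S = R(1 + K)/(R + K), starting with K = 0.1. K is the relative expression at half the plateau. Interpolate your two targets, trusting the measured points if the fit misses at low expression.

Finally, confirm that a coupling-defective mutant stays at background, and vary the time in lithium chloride to check whether substrate depletion compresses your top values. Use the empty-vector wells as your zero reference.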